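The enzyme mix USER II has the job of opening hairpin adapters so that sequencing libraries can be amplified. It cuts free adapter well, yet cuts little product in a finished, heated ligation, probably because some unidentified leftover inhibits it. An enzyme's performance in clean surroundings can mislead us about real samples.

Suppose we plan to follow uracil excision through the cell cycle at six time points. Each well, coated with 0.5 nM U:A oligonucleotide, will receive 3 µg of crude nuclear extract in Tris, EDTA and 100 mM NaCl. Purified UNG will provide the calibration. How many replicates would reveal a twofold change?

Our calibration is also clean while our samples are not, and suppression by a sample's own contents repeats in every replicate. UNG corresponds to the free-adapter test, and the extract to the finished ligation. Beyond about 0.5 µg per well, already feeble excision drops further, probably because other nuclear proteins occupy the DNA. At 3 µg we could get a precise, flat and false time course.

The library is rescued by purification, but our assay needs an addition: nonspecific competitor DNA, which makes activity proportional to extract. Before counting replicates, supply samples and standards with herring sperm DNA at 1 µg/ml. Pilot 0.5, 1, 2 and 4 µg, choose a load in the proportional range, and calculate the replicate number from the variation between independent cultures assayed that way.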